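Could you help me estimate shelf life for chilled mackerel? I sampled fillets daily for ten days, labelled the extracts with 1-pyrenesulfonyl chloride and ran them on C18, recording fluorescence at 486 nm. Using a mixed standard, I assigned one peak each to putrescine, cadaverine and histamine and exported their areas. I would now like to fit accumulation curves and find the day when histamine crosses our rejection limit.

Rebuild the histamine values before fitting. Fully labelled histamine shows excimer fluorescence and can give three widely separated peaks of identical, doubly labelled mass, whereas linear amines give one each. If your chosen peak's share varies, your rejection day shifts.

Inject histamine alone at several concentrations, searching the entire gradient against a reagent blank. Keep peaks that grow with concentration and emit near 486 nm. One may closely follow cadaverine and inflate it, so separate them to a resolution of at least 1.5, rerunning extracts if necessary. Sum histamine's areas in standards and fillets, recalibrate, and then fit.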